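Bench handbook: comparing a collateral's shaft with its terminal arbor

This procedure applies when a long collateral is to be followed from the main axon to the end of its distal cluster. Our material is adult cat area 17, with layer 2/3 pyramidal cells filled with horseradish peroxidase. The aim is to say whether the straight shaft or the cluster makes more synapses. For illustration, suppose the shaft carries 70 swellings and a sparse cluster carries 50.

1. **Count shaft and cluster separately at 100×.** Nearly all cluster boutons form synapses, whereas only about half the shaft swellings do. The rest are vesicle-free bulges containing mitochondria, so raw counts favour the shaft.

2. **Include very small swellings.** Size may be what predicts a synapse, and discounting a tally that omits them could undercount.

3. **Weight the cluster by about 1 and the shaft by 0.4 to 1.** This shows whether the bulges affect the answer. Report the range if the ranking holds throughout. In the illustration, 28 to 70 against 50 leaves it undecided.

4. **Resolve an undecided ranking by serial electron microscopy.** Cut samples of both parts at 60 nm and score each mapped swelling for vesicles and a postsynaptic density, which light microscopy cannot resolve. Log size, cell and myelination separately, because pooling may mask differences.

5. **Rank by the corrected counts.** These discount the nonsynaptic bulges. Expect about 35 shaft synapses here, and on that result report the cluster as the larger output.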